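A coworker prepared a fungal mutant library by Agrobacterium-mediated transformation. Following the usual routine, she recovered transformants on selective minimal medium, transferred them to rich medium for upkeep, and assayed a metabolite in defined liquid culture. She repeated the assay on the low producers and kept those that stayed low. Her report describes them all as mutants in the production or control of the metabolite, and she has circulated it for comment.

Grow every purified hit by itself on unsupplemented minimal medium. For this to mean anything, start from a single-spore isolate raised on rich medium, show that it carries no bacteria, and wash the spores. Plate the same number on rich and screening media too, omit antibiotics, include the parent, and record colony width and density about a week later.

The original selection cannot replace this test. Those plates also held bacteria and untransformed fungus, and mutants that barely grow alone can be recovered from them. Feeding by these neighbors is plausible but has not been demonstrated. Once in the library, such mutants score low almost every time their nutrient is absent, so they accumulate among hits and pass a repeat assay easily.

Strains that flourish only on rich medium are candidate auxotrophs, whereas those that struggle everywhere probably have general defects. Give candidates amino acids, vitamins or nucleobases, in mixtures and then individually, and measure both biomass and metabolite. The report should count each class and name causal genes only after complementation or independent deletion.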